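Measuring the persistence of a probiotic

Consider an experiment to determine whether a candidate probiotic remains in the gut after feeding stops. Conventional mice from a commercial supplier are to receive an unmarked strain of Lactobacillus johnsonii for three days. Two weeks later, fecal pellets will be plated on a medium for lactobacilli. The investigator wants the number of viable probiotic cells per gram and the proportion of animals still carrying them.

Most people would begin by counting colonies and confirming their species. However, mice commonly carry lactobacilli of their own, which may pass the same tests. The danger is known from nasal Staphylococcus aureus experiments, where purchased mice can yield a different strain of the same multilocus sequence type and no detectable inoculum. That is a reason to check strain identity here too.

Culture feces from each shipment before feeding, and save the isolates and a sample of the dose. Maintain separately caged, sham-fed controls from the same shipment, since screening can miss residents. The spa typing used for S. aureus does not apply to lactobacilli, so compare colonies with verified stock by whole-genome sequencing or a marker unique to the probiotic.

Examine 14 random endpoint colonies per animal. The probability of missing a strain at frequency f in n colonies is (1 − f)^n, so this detects a 20% minority about 95% of the time, although rarer cells may escape notice.

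Estimate burden as total CFU per gram multiplied by the matching fraction. Report persistence only where colonies match the probiotic and that strain is absent from baseline samples and controls.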